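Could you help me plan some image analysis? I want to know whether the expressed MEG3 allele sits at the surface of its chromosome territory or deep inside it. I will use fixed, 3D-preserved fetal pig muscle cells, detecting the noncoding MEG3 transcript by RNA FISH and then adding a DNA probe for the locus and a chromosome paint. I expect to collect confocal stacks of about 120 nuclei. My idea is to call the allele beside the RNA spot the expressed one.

Your way of calling the allele is sound. It breaks down when a transcript forms a compact spot far from its gene, as H19 does in about three quarters of single spots in fetal pig muscle. The nearest allele then need not be the source. You are using MEG3, however, and its spots stay at their locus in that same tissue. Being noncoding does not by itself make an RNA a poor tag.

Start by correcting any offset between colour channels, then segment the painted territories in three dimensions with one thresholding rule for all stacks. In nuclei with one MEG3 RNA spot and two distinct DNA signals, label the allele adjoining the RNA as expressed. Measure the shortest distance from the centre of its DNA signal to the surface of its territory, recording positions inside as negative and those outside as positive. Do the same for the other allele to obtain a comparison within each nucleus, and summarize the distances by fetus.

Go ahead with MEG3 RNA as your tag.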